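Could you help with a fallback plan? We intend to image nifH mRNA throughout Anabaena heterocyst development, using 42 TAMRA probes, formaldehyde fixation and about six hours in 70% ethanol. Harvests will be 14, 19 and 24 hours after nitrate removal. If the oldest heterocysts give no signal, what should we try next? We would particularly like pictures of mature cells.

Notice that you are applying one treatment to material whose covering changes between samples. A procedure adequate for exposed targets can miss enclosed ones without any sign of failure. Biochemists meet this when they digest intact bacteria with lysozyme: poorly accessible wall probably survives and carries contaminants into the preparation, so they digest after lysis instead.

Your obstacle would probably be the newly finished heterocyst envelope. A blank could persuade you that nifH had switched off, or that all older cells were beyond reach, and you would lose your pictures. As it happens, detectability doesn't fall steadily. With extended ethanol treatment, it holds until about 20 hours, disappears at 24 and returns in mature heterocysts at 48.

So try older cultures next, keeping the chemistry unchanged. Add a 48-hour harvest, and pilot 32 and 40 hours, because the onset of recovery is unknown and the timings rest on one strain. Test blank samples with a ribosomal RNA probe, which should fail too if access is the trouble. When late cells light up, don't write them off as a fresh round of proheterocysts. Count those with reduced pigment and thick brightfield envelopes as mature, and report what fraction of that class labels.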